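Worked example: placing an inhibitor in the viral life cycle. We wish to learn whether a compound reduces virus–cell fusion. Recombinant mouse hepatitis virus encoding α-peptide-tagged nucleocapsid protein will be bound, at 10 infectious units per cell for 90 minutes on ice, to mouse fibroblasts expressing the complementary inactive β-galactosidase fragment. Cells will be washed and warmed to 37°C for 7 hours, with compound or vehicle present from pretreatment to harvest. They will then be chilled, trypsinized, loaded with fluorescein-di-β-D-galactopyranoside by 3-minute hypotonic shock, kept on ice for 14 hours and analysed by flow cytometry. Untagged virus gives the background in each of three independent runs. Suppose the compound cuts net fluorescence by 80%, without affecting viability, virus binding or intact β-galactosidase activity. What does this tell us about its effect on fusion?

Let's follow where the α-peptide comes from. Incoming virions carry tagged nucleocapsid, and fusion delivers it to the cytosol, where it complements the inactive fragment. If that were the only source, fluorescence would track fusion. But the virus also encodes the tag, so every infected cell can make more.

How much more? Mouse hepatitis virus completes a cycle in roughly 6 to 10 hours, and nucleocapsid is among its most abundant products. We are allowing 7 hours at 37°C with nothing to block translation. Even allowing for many noninfectious particles accompanying our 10 infectious units per cell, newly made nucleocapsid should exceed the delivered amount, probably by orders of magnitude. We are therefore mostly measuring viral gene expression.

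Now let's imagine a polymerase or viral protease inhibitor that leaves fusion untouched. It is present throughout, so it could easily remove 80% of our signal while sparing viability, binding and β-galactosidase activity. Untagged virus cannot expose this, because it makes no α-peptide at any stage.

So we cannot conclude that fusion is reduced. The compound most likely inhibits some step between attachment and nucleocapsid accumulation, and fusion is only one candidate. To isolate entry, we should warm for roughly 90 to 100 minutes with cycloheximide in both arms, raising the inoculum if the signal is weak. A known fusion inhibitor should suppress that signal, while a replication inhibitor should not. If our compound still suppresses it, we have a block at or before fusion, and an internalisation assay can separate uptake from fusion itself.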